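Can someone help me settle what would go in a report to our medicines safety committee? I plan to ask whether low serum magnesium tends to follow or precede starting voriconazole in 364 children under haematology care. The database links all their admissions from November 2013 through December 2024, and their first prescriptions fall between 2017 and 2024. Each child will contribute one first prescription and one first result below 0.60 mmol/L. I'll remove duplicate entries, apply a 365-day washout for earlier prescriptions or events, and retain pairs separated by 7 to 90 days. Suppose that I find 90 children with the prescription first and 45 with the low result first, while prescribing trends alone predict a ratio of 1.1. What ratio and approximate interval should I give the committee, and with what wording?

A 365-day washout needs enough earlier data to distinguish new events from continuing ones. Your database starts over three years before the earliest prescription, so it covers the full look-back even for a low result 90 days before treatment. A year is also long compared with gaps in ongoing treatment or an episode of low magnesium, and the rule applies to both events. Another reasonable length might move a few children, but is very unlikely to explain 90 against 45.

The crude ratio is 2.0, and dividing by 1.1 gives 1.8. The log standard error is √(1/90 + 1/45), about 0.18, giving a 95% interval of roughly 1.3 to 2.6.

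You could write: "A first magnesium result below 0.60 mmol/L followed voriconazole initiation by 7 to 90 days in 90 children and preceded it in 45. The trend-adjusted sequence ratio was 1.8 (approximate 95% confidence interval 1.3 to 2.6). This is a safety signal warranting clinical review, although it does not establish causation."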